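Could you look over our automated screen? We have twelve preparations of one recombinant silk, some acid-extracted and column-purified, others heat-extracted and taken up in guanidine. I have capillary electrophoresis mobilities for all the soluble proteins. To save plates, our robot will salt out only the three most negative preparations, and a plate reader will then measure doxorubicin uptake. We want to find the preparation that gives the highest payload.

Move the selection after sphere formation. Your filter could reject the winners, since weakly negative acid-extracted silk can assemble into strongly negative spheres with a payload approaching double. Evidence covers just one protein, so let your plates decide.

Salt out all twelve identically, wash, and measure sphere zeta potentials in 10 mM NaCl. In deep wells, combine 1 mg of spheres with 1 ml of 25 µg/ml doxorubicin overnight. Rank by concentration drop × volume / sphere mass. Count any acid stock reprocessed through guanidine as a new candidate, because its spheres become smaller and smoother and may load differently.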